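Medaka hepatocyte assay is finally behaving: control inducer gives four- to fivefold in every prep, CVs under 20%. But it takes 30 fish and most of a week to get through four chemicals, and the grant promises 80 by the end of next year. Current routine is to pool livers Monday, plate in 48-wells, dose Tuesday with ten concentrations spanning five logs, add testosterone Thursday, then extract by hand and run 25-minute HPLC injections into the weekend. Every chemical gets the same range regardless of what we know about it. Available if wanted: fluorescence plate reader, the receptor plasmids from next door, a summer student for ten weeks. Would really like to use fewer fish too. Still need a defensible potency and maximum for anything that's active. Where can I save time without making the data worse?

Replace routine HPLC with a fluorescent assay in 96-well plates, and save full curves for active chemicals.

- Try BFC as the substrate, starting around 50 µM for 30 to 60 minutes, and check linearity. It is less CYP3A-selective than testosterone, so first compare both methods on your control inducer and four previously tested chemicals.
- Keep the same cell density per area, which gives two to three times as many wells per fish.
- Screen at three tenfold-spaced concentrations in triplicate, setting the top by solubility and toxicity. Include vehicle, control inducer and a viability readout on every plate.
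- Give actives and borderline chemicals eight half-log concentrations around their active range, in three independent preps. Report EC50 and maximum relative to the control, flagging curves without a plateau.

Wash before adding substrate, since residual chemical can inhibit the enzyme and hide induction. Check suspicious negatives by CYP3A qPCR.

At 20 chemicals per prep, screening takes about 120 fish. Twenty actives would need roughly 150 to 180 more, against 600 for a single pass now. Validate before the student arrives, then hand over the screening.

I'd skip the plasmids unless they encode medaka PXR and already work well, because ligand preferences differ between species. If they do, reporter EC50s may let you center each concentration range without using fish. That match is uncertain in medaka, so check it on chemicals you've already run. Still screen all 80 in hepatocytes and take final potencies and maxima from them, since a reporter can misrank maxima, possibly because hepatocytes clear compounds such as steroids and bile salts.

If BFC fails, keep the tiered design with testosterone, plate-based extraction and a shorter gradient.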